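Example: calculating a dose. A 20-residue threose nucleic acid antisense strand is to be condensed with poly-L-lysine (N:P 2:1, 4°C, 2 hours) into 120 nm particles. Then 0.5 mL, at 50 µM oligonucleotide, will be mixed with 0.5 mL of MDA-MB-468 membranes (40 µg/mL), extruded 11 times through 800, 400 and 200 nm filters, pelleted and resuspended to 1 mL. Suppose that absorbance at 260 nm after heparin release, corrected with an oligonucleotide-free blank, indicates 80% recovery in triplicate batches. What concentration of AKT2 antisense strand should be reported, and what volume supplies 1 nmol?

Poly-L-lysine condenses the strand through electrostatic attraction between its protonated amines and the backbone phosphates. Extrusion wraps the resulting particles in membrane, and pelleting separates them from free oligonucleotide. Heparin then competes for the polylysine and releases the strand, whose bases absorb at 260 nm. The blank removes the contribution of the membranes and other components.

Absorbance would count fragments as well as whole strands, so could the preparation have broken the backbone? Shear breaks long DNA because flow pulls differently on distant parts of the molecule. A 20-mer is only roughly 7 nm long, tiny beside even the 200 nm pores, and extrusion cannot put anything near bond-breaking tension on it. Complexation is mild and noncovalent, and threose nucleic acid is highly resistant to nucleases that might accompany the membranes. The recovered material can therefore be treated as full-length strand.

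The input is 0.5 mL × 50 nmol/mL = 25 nmol.

At 80% recovery, the amount remaining is 0.80 × 25 nmol = 20 nmol.

In the final 1 mL, this gives 20 nmol/mL, or 20 µM.

The volume containing 1 nmol is 1 nmol ÷ 20 nmol/mL = 0.050 mL.

Report the suspension as **20 µM AKT2 antisense strand**, and take **50 µL** to supply 1 nmol, mixing gently first so that the particles are evenly dispersed.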